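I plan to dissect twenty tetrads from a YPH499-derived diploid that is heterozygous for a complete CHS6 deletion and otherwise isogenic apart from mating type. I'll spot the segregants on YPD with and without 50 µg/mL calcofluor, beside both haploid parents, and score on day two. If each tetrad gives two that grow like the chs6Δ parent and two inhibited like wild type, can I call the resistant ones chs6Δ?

You might worry about mistaking a poor grower for a sensitive strain, but your dye-free plates cover that.

Reading a yes or no from one standard dose is risky when some subjects respond too weakly to register. On this plate, a second trafficking mutation can restore part of the chitin in chs6Δ while leaving it apparently fully resistant. Finding those strains takes neutral-buffered synthetic medium.

That problem requires an intermediate class, and your cross has none. With no suppressor segregating, each spore inherits either intact CHS6 or the deletion, and those are the two extremes that this plate separates well.

So yes, call the resistant pair chs6Δ and the sensitive pair CHS6. Use your YPD with 50 µg/mL as planned, score against the parents, and keep the segregants you need from tetrads showing the expected two-to-two pattern.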